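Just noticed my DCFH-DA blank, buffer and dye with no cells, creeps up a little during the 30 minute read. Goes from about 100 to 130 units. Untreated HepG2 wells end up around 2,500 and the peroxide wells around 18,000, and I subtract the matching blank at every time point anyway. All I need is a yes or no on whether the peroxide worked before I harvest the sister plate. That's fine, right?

Yes, that's fine, and the peroxide worked. Your treated wells are about seven times the untreated ones, so go ahead and harvest the sister plate.

A little upward creep in the blank is normal, because the dye slowly hydrolyzes and oxidizes in air and light. Yours amounts to 30 units against a difference of about 15,500, and subtracting the matching blank at each time point already takes care of it.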